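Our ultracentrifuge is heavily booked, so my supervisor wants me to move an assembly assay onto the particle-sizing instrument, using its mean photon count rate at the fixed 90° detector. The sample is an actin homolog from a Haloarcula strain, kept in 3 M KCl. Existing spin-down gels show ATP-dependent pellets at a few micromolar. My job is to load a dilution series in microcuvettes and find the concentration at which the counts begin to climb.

The only evidence of assembly for this salt-loving actin is a pellet, and that does not guarantee an optical signal. Such proteins can sediment yet look like unassembled protein at right angles. The count rate is still scattered light, so changing instruments may not rescue me.

I will begin with my most concentrated sample plus 3 mM MgATP, with and without 17.6% PEG 8000, which probably bundles filaments into stronger scatterers. The recipe comes from just one protein and different optics, so this pilot decides whether I need PEG and how much. Matched ADP and protein-free cuvettes must stay quiet, and I will look for salt crystals, which would swamp the counts.

Next I will hold the dilutions at 37 °C for three hours, read them at a fixed attenuator setting, and check later that they have stopped rising. Counts minus matched PEG blanks get fitted to b + m·max(0, C − Cc), with several total concentrations C below the threshold Cc. I will compare that apparent threshold with the x-intercept of pelleted versus total protein from our PEG-free gels, in case crowding has shifted it.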